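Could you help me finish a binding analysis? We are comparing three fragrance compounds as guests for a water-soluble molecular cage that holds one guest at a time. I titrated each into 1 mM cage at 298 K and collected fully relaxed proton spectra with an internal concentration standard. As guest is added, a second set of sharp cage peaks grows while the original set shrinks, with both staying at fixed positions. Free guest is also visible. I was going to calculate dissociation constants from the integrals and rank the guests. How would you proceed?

Integrate the free and occupied cage signals, just as you intended. Two sets of sharp peaks at fixed positions mean that exchange is slow on the NMR timescale, so their areas measure the two populations directly.

The trouble with rankings that depend on the chosen proton arises in fast exchange. There, Kd must be inferred from the curvature of a moving peak, and small or nearly linear shifts can give extreme values. Your measurement involves no unknown limiting shift, and every clean, fully relaxed signal from a species counts the same molecules. Procedures for pooling shift curves therefore do not apply.

Here is the plan.

1. Phase each spectrum and correct its baseline. Select well-resolved, nonexchanging signals for empty cage, occupied cage and free guest, away from any region affected by water suppression.

2. Divide each area by the number of protons it represents, and convert it to a concentration using your standard, treated in the same way.

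3. Check the mass balance. Empty and occupied cage should total 1 mM after allowing for dilution. Use the measured concentration of free guest, since fragrances may evaporate or dissolve incompletely.

4. Calculate Kd = [empty cage][free guest]/[occupied cage] at each addition. Favor points where roughly 20 to 80 percent of the cage is filled and all three signals are strong enough to integrate well.

5. Record one sample again later to confirm that it has equilibrated, and check that Kd shows no trend across the additions.

6. Repeat each titration with fresh solutions. Obtain one mean log Kd per titration, and calculate confidence intervals from those independent repeats.

7. Order the guests by increasing Kd, leaving a pair unranked if their difference is within experimental error.

The first guest on that list is the one your cage binds most tightly at 298 K in your solvent.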